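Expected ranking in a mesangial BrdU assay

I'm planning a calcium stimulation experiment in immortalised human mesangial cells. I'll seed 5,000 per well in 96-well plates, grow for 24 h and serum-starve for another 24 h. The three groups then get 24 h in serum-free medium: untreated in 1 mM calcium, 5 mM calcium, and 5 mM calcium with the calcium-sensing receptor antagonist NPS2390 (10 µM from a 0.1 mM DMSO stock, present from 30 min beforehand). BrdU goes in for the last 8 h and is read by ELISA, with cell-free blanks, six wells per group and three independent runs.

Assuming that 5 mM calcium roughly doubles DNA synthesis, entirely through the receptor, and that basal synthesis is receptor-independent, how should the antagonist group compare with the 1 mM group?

If I call basal synthesis 1, high calcium gives about 2, and a clean, complete receptor block should bring that back to 1. That requires the antagonist addition to do nothing else, so I need to work out what goes into the well.

Going from 0.1 mM to 10 µM is only a tenfold dilution, or 10 µl of stock in each 100 µl. That makes the medium 10% DMSO, roughly 1.4 M, against a normal total solute concentration of about 0.3 osmolar. Cultured cells generally tolerate 0.1 to 0.5%, and proliferation often suffers by 1 to 2%. I am five to ten times beyond even that, and only in the antagonist group.

Could the exposure be short enough to get away with? These serum-starved cells will have spent over 16 hours in it before BrdU arrives, then another eight during labelling. I would expect arrest, considerable death and detachment, with further losses in the washes. Incomplete receptor blockade might otherwise leave the signal between 1 and 2, but it hardly matters if the cells cannot replicate.

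I therefore expect the antagonist group to fall well below the 1 mM group, probably near the cell-free blanks, because of solvent toxicity. That would say nothing about the receptor. I would make a 10 mM stock, dilute it 1:1,000 and put 0.1% DMSO in every group, adding antagonist alone at 1 mM calcium. With effective blockade, the antagonist group should then roughly match the 1 mM group.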